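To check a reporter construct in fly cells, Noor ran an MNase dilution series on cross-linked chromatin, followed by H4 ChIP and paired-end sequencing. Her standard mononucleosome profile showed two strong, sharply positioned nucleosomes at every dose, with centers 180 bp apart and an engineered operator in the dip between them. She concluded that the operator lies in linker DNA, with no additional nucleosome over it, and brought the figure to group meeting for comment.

Centers 180 bp apart leave only about 33 bp between the two cores, because each core covers roughly 147 bp. That is an ordinary linker, far too short to accommodate another nucleosome or even a hexasome.

A dip deserves suspicion when it is wide enough to hide a particle, as many promoter gaps are. An unstable nucleosome in such a gap gets cleaved at the lowest enzyme dose, and its remains fall below the standard size window. One would then examine that dose's histone-bound fragments under 140 bp, scaled to their own total, and ask whether they disappear at higher doses.

Noor's dip offers no room for such an occupant, and both neighbors hold their positions and stay full length across the series. Her mononucleosome profile is therefore the right evidence, and her reading stands. She can mark the core boundaries about 73 bp either side of each center, show that the operator falls between them, and report it as linker in the predominant arrangement. No further analysis is needed for that claim.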